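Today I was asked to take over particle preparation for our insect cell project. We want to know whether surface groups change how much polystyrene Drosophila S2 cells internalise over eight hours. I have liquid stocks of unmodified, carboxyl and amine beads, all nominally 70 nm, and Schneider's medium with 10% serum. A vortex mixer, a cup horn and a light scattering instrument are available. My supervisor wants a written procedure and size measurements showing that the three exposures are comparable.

Most people would begin by sonicating all three suspensions for the same time. That sounds fair, but in serum-containing medium a setting that works for unmodified and carboxyl beads can drive amine beads into clumps. Clumps can reach cells and enter them differently, so I could mistake my own preparation for a surface effect.

The mechanism is unsettled, and the evidence comes from too few conditions for me to assume the same outcome in Schneider's medium. I need a direct check.

First I will size the stocks in water. If the polydispersity index (PDI) is under about 0.08, there is little for ultrasound to break apart. An already clumped stock might still need it.

Next I will dilute each stock to the dosing concentration in complete medium and divide it between two tubes. One gets vortexed and the other sonicated. Both go straight into the instrument, along with medium alone to show me what serum contributes.

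Broadening or extra large peaks confined to the sonicated tube will rule out sonication for that bead. If neither tube is acceptable, I will look into the medium, the concentration and the stock. A zeta potential near zero would not settle the matter, because vortexed amine beads can lose their charge and still be mostly single at first.

My procedure will specify the gentlest option that repeatedly yields one dominant peak near the bead diameter and a PDI no higher than about 0.2. Vortexing is my starting choice for the amine beads, even if the others end up being treated differently.

I also want electron micrographs showing mainly singles, with only the odd pair or triplet, because scattering gives rare clusters too much weight.

Finally, I will remeasure after eight hours at culture temperature. I will make the amine suspension last, dose immediately, and take any drift into account when interpreting uptake.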